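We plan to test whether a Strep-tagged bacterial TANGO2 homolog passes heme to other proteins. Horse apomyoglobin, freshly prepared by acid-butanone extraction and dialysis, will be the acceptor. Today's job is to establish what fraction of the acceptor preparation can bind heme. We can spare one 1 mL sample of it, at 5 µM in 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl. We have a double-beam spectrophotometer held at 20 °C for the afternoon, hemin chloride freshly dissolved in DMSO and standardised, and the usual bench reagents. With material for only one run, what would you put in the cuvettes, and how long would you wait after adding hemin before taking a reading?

One millilitre at 5 µM gives me 5 nmol of protein. A single excess dose of hemin would make the answer depend on an assumed extinction coefficient, whereas successive additions to the same sample give a breakpoint that counts sites directly. Binding is tight enough for that break to be sharp.

The hemin starts out largely monomeric in DMSO. On entering the buffer it can bind a vacant pocket, dimerise, aggregate or stick to the cuvette. Small, promptly mixed additions should favour the pocket while empty protein is plentiful. Capture of monomer takes seconds or less, but heme that has dimerised must come apart first, so readings near the endpoint could lag by minutes.

Once inside, heme can sit in either of two orientations, and these take hours or longer to equilibrate. That might seem to demand a long incubation, but both occupy one site and give similar Soret absorption. I am counting occupied pockets, so I needn't wait for them to rearrange.

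After saturation, additional heme remains free or associates loosely with the protein surface. It still absorbs near 409 nm, so the signal would keep rising against plain buffer. Matching additions to the reference will largely cancel this. Before saturation, that subtraction reduces the slope but should not move the break. Surface binding may tilt the later points, so I would fit that line without forcing it flat.

Tris and salt at this pH should be harmless over an afternoon, as should less than 2% DMSO. I see no need for a reductant or added ligand, which would introduce more chemistry into our only run.

I would put the whole sample in one semi-micro cuvette and 1 mL of matching buffer in the other, record a baseline, and add 1 µL portions of 0.5 mM hemin to both, up to about 8 µM. I would mix and wait five minutes each time, rereading near the bend two minutes later and extending the wait if it still drifts. The breakpoint concentration at 409 nm divided by 5 µM is the competent fraction. I am fairly confident this will give it to about ten percent.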